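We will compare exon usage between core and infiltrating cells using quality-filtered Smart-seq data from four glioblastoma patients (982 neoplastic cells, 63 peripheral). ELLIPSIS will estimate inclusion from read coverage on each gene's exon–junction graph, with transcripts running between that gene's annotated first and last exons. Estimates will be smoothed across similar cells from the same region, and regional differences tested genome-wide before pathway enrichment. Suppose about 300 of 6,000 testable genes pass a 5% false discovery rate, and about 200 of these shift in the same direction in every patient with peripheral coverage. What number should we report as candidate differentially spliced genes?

If this list turned out wrong despite passing its checks, where would I look? One possibility is gene fusions, since a transcript entering or leaving midway through a gene violates the graph's assumptions and could resemble altered exon usage. To change the count materially, though, fusions would have to affect dozens of testable genes and differ between core and periphery. Expressed fusions are usually few per tumour and mostly patient-specific, so they would rarely give matching shifts across patients. I'd inspect hits in amplified loci such as EGFR, but expect only a handful of casualties.

I'd look harder at the smoothing. Sharing information within regions makes cells non-independent, and with only 63 peripheral cells, a few cells or one patient could drive an overconfident call. Agreement across patients offers useful protection, provided they aren't borrowing heavily from one another. Neoplastic cells tend to cluster by patient, so I'd expect mostly within-patient neighbours, though I'd check where peripheral cells are scarce. Agreement also means little for a gene covered in only one patient. These limits stop me attaching an exact error rate to the list, but it remains reasonable for nominating candidates.

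I'd report about 200 candidate differentially spliced genes with a consistent direction across evaluable patients, stating that they come from about 300 of 6,000 passing a nominal 5% false discovery rate. I'd give the number of informative patients per gene, make no deduction for fusions, and use the 6,000 testable genes as the enrichment background.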